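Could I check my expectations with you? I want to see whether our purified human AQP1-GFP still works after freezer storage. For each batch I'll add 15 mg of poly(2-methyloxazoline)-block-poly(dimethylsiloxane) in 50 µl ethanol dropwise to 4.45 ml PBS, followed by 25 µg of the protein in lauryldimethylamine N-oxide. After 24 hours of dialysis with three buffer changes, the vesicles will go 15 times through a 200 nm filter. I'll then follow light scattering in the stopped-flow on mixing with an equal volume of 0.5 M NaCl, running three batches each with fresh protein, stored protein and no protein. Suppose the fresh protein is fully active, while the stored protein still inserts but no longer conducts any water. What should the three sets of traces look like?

Picture an AQP1 tetramer leaving its detergent micelle. It meets only about 1% ethanol, which it should tolerate, and settles into the flexible polymer membrane as the detergent is diluted and dialysed away. It then spends a day with PBS on both sides. Extrusion reshapes its vesicle, but should leave this robust channel embedded and open. Your amounts give roughly five tetramers per 200 nm vesicle if all insert, so even partial incorporation should equip many vesicles.

Could the accompanying detergent change vesicle size enough to mimic activity? Shrinkage rate scales inversely with radius, so a false doubling would require vesicles half as wide. That is unlikely with a 600-fold mass excess of polymer over protein, followed by dialysis and identical extrusion. Modest size differences are possible, but fresh and stored protein bring the same detergent, so that comparison is well matched. Adding protein-free detergent buffer to the blanks would match those too.

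In the stopped-flow, the outside jumps within milliseconds from about 300 to roughly 620 mOsm. Salt stays out and water leaves. A fresh tetramer conducts immediately, whereas a stored one sits in the wall while water seeps through the polymer around it. Could that inactive protein create leaks? A few inserted molecules would need to hold open lasting defects, which is unlikely in such a soft, self-sealing membrane.

You should therefore see all three sets change in the same direction, normally a rise in scattering to a plateau. Fresh protein should give the fastest rise, possibly with a slow tail from vesicles lacking channels. Stored protein should give a slower curve that essentially overlaps the no-protein controls. Neither of those will be flat, because the polymer itself passes water. Final amplitudes should be broadly similar, since the osmotic gradient sets the extent of shrinkage, so compare the fitted rate constants.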